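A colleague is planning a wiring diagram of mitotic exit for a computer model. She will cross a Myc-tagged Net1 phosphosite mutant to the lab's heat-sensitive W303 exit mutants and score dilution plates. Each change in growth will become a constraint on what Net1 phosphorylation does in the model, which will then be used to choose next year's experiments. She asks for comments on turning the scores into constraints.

Settle which allele supplies the scores first, since a reversed interaction would mislead the model and the experiments chosen from it. In W303, untagged net1-6cdk suppresses several exit mutants, while a Myc-tagged version reportedly aggravates cdc15-2 and dbf2-2. The tag is one candidate cause, and a hidden strain difference is another. She should build a sequenced, substitutions-only allele in W303 and spot its doubles beside the singles and tagged doubles of that background, at temperatures showing either direction. Only the untagged scores should become constraints on the phosphosites.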